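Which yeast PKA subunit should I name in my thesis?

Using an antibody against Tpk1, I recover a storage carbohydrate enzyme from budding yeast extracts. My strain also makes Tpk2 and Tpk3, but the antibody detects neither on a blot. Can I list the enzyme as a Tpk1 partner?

Best answer: Most people would add an IgG control and say yes, but IgG cannot reveal an antibody capturing folded Tpk2 or Tpk3, and neither can a denaturing blot. Repeat the pulldown identically in wild-type and TPK1-deletion extracts. Probe input, IgG and IP for the enzyme and each subunit, including any invisible in the input. If the enzyme and relatives remain in the deletion extract but stay off the beads, recovery depends on Tpk1. If the enzyme and a relative still precipitate above IgG, the antibody cross-reacts, and you should leave the subunit unassigned.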